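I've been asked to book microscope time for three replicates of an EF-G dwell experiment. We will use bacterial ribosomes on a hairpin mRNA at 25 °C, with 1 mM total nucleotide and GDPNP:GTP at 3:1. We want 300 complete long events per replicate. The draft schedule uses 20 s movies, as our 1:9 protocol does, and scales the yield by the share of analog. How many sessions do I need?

That arithmetic assumes that adding inhibitor changes how many stalls begin and leaves their length alone. Yet an enzyme that can trade its inhibitor for substrate has a way out, and that way narrows whenever more inhibitor competes for the vacancy.

Here I should expect stalls to grow from a few seconds to nearly twenty, so most would outlast the movie. Nor will three quarters of events be slow, as a little under half is more realistic. I would book too few sessions and keep mainly the shortest stalls.

The likely explanation is that EF-G stays on the ribosome while GDPNP exchanges for GTP, with each recaptured GDPNP extending the stay. I'll therefore book a pilot first: GTP alone, 1:9, 1:2 and 3:1, all at 1 mM, with five-minute movies and a bleaching lifetime near three minutes. Each condition gets its own fitted slow lifetime and fraction, with truncated events censored. A climbing lifetime would support exchange. Then I'll choose the ratio giving the most complete long events per movie, and calculate the sessions from that count.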